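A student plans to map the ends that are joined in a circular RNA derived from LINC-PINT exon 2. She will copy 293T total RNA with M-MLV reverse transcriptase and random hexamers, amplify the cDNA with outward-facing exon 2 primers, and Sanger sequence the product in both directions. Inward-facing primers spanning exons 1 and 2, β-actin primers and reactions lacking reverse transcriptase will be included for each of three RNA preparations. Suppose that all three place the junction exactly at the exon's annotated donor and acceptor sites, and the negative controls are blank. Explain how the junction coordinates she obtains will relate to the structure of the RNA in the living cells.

Outward-facing primers point away from each other on an ordinary linear transcript, so they give a product only when the end of exon 2 is followed by its beginning. Back-splicing creates this arrangement by joining the exon's donor site to its own upstream acceptor. Random hexamers can prime on the resulting circle, which has no poly(A) tail, and the cDNA carries the junction sequence. The blank reactions without reverse transcriptase show that the product depends on RNA, while the inward-facing and β-actin reactions check the cDNA.

Could the join have been made in the tube? Reverse transcriptase can switch templates, and incomplete PCR products can prime on other molecules. These events, however, favour short stretches of matching sequence and tend to give variable junctions or ones unrelated to splice sites. Neither enzyme recognises exon boundaries. To explain her result, an artefact would have to land on both annotated splice sites, to the nucleotide, in three separate preparations. That is very unlikely, whereas it is exactly what the spliceosome would produce. Reading both strands also makes a base-calling error implausible.

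Her coordinates can therefore be taken as those of a junction present in the living cells. In the circular RNA, the last nucleotide of exon 2 is joined directly to the first nucleotide of exon 2 by a normal 3′–5′ phosphodiester bond, with no bases added or lost at the join.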